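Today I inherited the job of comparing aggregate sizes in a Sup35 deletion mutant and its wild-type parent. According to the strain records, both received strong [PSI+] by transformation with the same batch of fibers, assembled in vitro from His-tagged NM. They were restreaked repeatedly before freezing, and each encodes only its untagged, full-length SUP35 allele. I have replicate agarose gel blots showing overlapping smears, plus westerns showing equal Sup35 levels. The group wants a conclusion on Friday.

Normally I would overlay the lane profiles and take them at face value. The flaw in that habit appears when cells co-express tagged NM, which can erase a mutant's size shift even as one matching copy under the native promoter. In that case I would need fragment-free strains first.

Does that apply here? The tagged NM was delivered once, as protein, to start the prion. Repeated restreaking has diluted it away, and neither strain has a gene to make more. These aggregates consist of each strain's own Sup35, so the usual reading stands.

I'll take unsaturated exposures, subtract background, normalize each lane to its total and compare smear midpoints within each gel. Protein levels already match. If the gap lies within replicate variation, I'll tell the group that the deletion has no detectable effect on aggregate size in this background and variant. Should they want a claim about fragmentation as well, I'll follow seed recovery after guanidine treatment in these same strains. I have no constructs to remove or validate.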